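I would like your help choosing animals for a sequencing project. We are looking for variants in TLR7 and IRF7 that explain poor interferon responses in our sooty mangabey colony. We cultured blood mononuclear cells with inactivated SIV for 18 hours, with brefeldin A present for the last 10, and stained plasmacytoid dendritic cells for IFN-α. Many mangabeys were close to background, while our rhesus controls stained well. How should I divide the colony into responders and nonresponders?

Repeat the staining with brefeldin A added 2 hours after the virus before you classify any animal. Your block began at hour 8. Mangabey cells induce IFN-α strongly by hour 2 and wind down sooner than rhesus cells, so your apparent nonresponders may have secreted their interferon before you trapped it. Good rhesus staining cannot exclude this, because those cells keep producing. You could end up sequencing to explain a defect that does not exist.

1. Draw fresh blood and process it at once, as a wait of a few hours may itself create poor responders.
2. Add 10 µg/mL brefeldin A at 2 hours and harvest at 18. Include unstimulated, microvesicle and 10 µM CL097 controls.
3. Run 4-hour and 8-hour blocks from the same tube. Direct evidence on the size of the timing effect is limited, and this measures it in your colony.
4. Follow IFN-α mRNA in unblocked cultures at 2, 4, 8 and 18 hours, normalized to a reference gene and then to unstimulated cells.

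Treat early strength and duration as separate traits. Select animals as candidates for an induction defect only if both early mRNA and early-block staining are repeatedly weak.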